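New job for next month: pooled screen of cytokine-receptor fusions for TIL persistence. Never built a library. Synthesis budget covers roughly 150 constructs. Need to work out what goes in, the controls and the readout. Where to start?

Start with the selection assay, because it determines what wins. I'd measure barcode enrichment over three weeks without IL-2, with weekly tumor stimulation. Pilot it now with one positive and one inert construct, and make sure they separate before ordering.

I'd divide the budget this way:

- Use about 120 for candidates, such as IL-2, IL-7, IL-15, IL-21 and IL-9, each at four affinities, on two receptor chains, with three linkers. Include variants that look too weak in solution. Once tethered, a weak ligand can sustain signaling while a potent one sits near baseline, possibly because tight binding gets the receptor degraded. That may not hold across cytokines or in human TILs, so keep wild type in each series. Put every variant on every linker, since the best linker can differ between them.
- Use about 20 for negatives, including inert surface markers, receptors alone and signaling-dead fusions, to define the noise.
- Use about 10 for positives, such as membrane-bound IL-15, constitutively active IL-7 receptor and active STAT5, with replicate barcodes.

Use one lentiviral backbone with a surface marker. Buy sequence-verified clones if you can, and check the quote against full insert lengths. Barcodes can swap between constructs during pooled packaging, so package in separate wells and then pool, or verify the pairing with long reads.

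Transduce TILs from at least three donors in duplicate, aiming for 20 to 30% positive so that most carry one construct. Keep 1,000 transduced cells per construct at every split and harvest, which means starting with about a million cells per replicate. Collect a baseline just before IL-2 withdrawal, then sample on days 7, 14 and 21. Run an IL-2-fed arm for general fitness and an arm with neither cytokine nor stimulation to flag autonomous growth. Without matched tumor, use low-dose anti-CD3.

Sequence about 1,000 reads per construct and rank by fold change against the negatives, favoring consistency across donors. Record total cell counts too, since enrichment can just mean slower death.

Finally, retest the top ten individually, at two expression levels, for growth, killing and support of untransduced neighbors, because shared cytokine can blur pooled differences. If TILs are scarce, screen in blood T cells and save the TILs for this step.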